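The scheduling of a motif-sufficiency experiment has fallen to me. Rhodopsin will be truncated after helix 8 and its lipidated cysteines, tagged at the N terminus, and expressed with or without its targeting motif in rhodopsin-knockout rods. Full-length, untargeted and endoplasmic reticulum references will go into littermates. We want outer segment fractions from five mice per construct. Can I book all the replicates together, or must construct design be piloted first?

Hitchhiking on native rhodopsin isn't a concern, since these rods have none.

I do need to think about collateral loss, because a deletion can take structural support away along with the signal it targets. When rhodopsin is cut flush with its last transmembrane helix, it loses a lysine that probably anchors that helix. It stays in the endoplasmic reticulum, and an added motif looks dead. That design would call for lysine add-backs, with and without the motif, before I committed the animals.

Our cut lies further along. Helix 8 follows the last membrane-spanning helix, so keeping everything through its cysteines keeps the native basic flank. There is nothing at that junction to restore, and no reason for a junction pilot. I'll book the full set, average cells within each mouse, and compare against the littermate references.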